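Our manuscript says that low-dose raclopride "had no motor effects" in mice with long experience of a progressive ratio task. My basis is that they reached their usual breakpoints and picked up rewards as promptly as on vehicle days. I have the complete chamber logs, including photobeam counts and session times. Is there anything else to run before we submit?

Analyse the photobeams before keeping that sentence. Picking up rewards is as well trained as earning them, and both can survive dopamine blockade that already reduces spontaneous movement. For every session, calculate breaks per minute at the front and rear separately, then compare raclopride with its matched vehicle within each mouse. If the rates are lower, write that the dose reduced activity while sparing task performance. This split does not occur with every regimen, so let your own logs decide the wording.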